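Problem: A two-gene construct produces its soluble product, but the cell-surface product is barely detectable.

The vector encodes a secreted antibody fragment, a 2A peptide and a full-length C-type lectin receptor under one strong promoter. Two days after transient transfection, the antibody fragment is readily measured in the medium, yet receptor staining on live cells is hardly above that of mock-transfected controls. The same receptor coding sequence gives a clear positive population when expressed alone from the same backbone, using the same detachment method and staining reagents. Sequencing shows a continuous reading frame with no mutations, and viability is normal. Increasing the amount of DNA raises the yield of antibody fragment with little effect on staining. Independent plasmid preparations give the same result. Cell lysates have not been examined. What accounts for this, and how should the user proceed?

The likeliest cause is gene order. Many C-type lectin receptors are type II proteins, with a cytosolic N terminus and no cleavable signal peptide. Placing a type II protein after a secreted protein and 2A can nearly abolish surface display while secretion looks normal. The mechanism is uncertain, but the antibody fragment may have already engaged the ribosome with the ER translocon, so that the receptor enters incorrectly and is retained or degraded. Secreted upstream proteins can also impair 2A skipping, producing a fusion. More DNA fixes neither problem.

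The user should proceed as follows:

1. Check the receptor's annotated topology. If it is type I, like DEC-205 or CD206, confirm that it retains its own signal peptide and suspect poor skipping first.
2. If it is type II, put the receptor first without its stop codon, then a short flexible spacer, P2A and the antibody fragment with its own signal peptide. The remnant on the receptor's extracellular end is probably the smaller risk, but pairs may differ, so verify staining, secretion and ligand binding.
3. Blot lysate and medium for both products, alongside the receptor-only control. A band of their combined size indicates failed skipping. Free receptor with altered glycosylation suggests misinsertion or retention, while little receptor suggests degradation or ribosome drop-off at 2A.
4. If display or binding remains poor, rebuild for independent translation. Put the receptor first and the antibody fragment after an IRES, or use two promoters if antibody yield matters.

Co-transfecting separate plasmids provides an immediate workaround. If staining drops there too, the antibody fragment may be masking or trapping the receptor.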